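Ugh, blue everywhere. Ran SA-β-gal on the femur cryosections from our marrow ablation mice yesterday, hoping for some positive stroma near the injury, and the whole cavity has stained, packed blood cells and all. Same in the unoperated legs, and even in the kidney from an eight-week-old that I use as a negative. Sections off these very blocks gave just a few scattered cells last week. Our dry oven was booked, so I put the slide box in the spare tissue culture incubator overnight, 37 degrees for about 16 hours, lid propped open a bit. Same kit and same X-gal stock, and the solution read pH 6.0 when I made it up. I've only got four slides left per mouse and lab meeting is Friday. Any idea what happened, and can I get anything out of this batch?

It was almost certainly the CO2 in the tissue culture incubator. It dissolves into the staining solution and pulls the pH below 6, where the ordinary lysosomal β-galactosidase in normal cells gives a strong signal. That explains the blue young kidney, and why the pH was fine when you made it up. Your blocks should be fine.

You can't get senescence counts from this batch. The precipitate won't wash out selectively, and thresholding for darker cells would mostly measure lysosomal content. Keep the slides, though, because with nuclear fast red they can still show the injury and help you choose the best remaining sections.

Before risking any femurs, run spare kidney sections overnight with one fresh batch of solution, half in a dry incubator and half in the CO2 incubator. If only the CO2 set turns blue, you have your answer. If both do, recalibrate the pH meter and remake the buffer. If there's only time for one run, include one femur slide per mouse in the dry set.

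For the repeat, check that the complete solution is pH 6.0 just before use, and stain at 37°C in a sealed box with damp tissue. A bacterial incubator, hybridisation oven or warm room will do if the oven is still booked. Look at about four hours and again at 12 to 16, then stop all the slides together in PBS while the kidney is still essentially clear. Include the unoperated legs, and use your freshest sections, since activity fades in storage.

When scoring, remember that osteoclasts and macrophages can stain even at the right pH, and both gather around an ablation. Adipocytes can also carry much of the signal, particularly after repeated ablation, and their thin rims can pass for stroma, so count them separately. I'd use one of the three remaining slides for TRAP or F4/80, another for p21 with a stromal marker such as LepR plus perilipin for adipocytes, and keep the last in reserve.

For Friday, representative images from the repeat beside the controls will make a perfectly good preliminary result.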